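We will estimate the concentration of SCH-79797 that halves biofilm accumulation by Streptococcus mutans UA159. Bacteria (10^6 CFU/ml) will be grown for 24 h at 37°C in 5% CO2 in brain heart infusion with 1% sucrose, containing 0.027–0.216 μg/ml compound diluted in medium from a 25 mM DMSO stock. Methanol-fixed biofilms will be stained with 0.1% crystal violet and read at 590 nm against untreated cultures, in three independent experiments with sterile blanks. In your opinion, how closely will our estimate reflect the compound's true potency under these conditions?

Because your comparison is with untreated cultures, it is worth working out how much DMSO the treated wells receive. SCH-79797 has a molecular weight of roughly 370 to 445, depending on the salt form, so your top concentration is about 0.5 to 0.6 μM. That is a 40,000- to 50,000-fold dilution of the stock, leaving about 0.002% DMSO. Effects on streptococcal growth or biofilm generally need something approaching 1% or more, hundreds of times higher. A matched vehicle well is easy to add, but its absence will not bias this estimate appreciably.

I also considered what the stain measures. With 1% sucrose, S. mutans makes a firmly attached, glucan-rich biofilm, and crystal violet reports retained cells and matrix together. Since the compound is present from inoculation, reduced growth will lower the signal as well as any direct effect on attachment. That would matter if you claimed a biofilm-specific mechanism, but both count towards your stated endpoint of accumulation. Heavy biofilms can give high absorbances, so dilute the eluted dye if the controls exceed your reader's linear range.

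The remaining limit is the eightfold concentration range. If the response is steep, twofold steps may place the midpoint only between two neighbouring doses. That limits precision without creating a systematic error, and a range that missed the midpoint would be obvious from the data.

I would expect your estimate to reflect the true potency under these conditions well, to within roughly a factor of two, provided the responses fall on both sides of 50%. Fit the blank-subtracted values relative to untreated cultures, extending the series if necessary, and report the result as the concentration that halves 24-hour biofilm biomass in this medium. The inhibition can be credited to the compound.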